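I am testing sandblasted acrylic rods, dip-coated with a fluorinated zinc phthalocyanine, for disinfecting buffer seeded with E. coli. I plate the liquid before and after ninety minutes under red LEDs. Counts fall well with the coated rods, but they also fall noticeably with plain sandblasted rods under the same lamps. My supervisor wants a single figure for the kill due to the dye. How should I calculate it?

First measure what the coated rods do in darkness. Plain roughened acrylic can collect many bacteria, and a fluorinated coating, although hydrophobic, can almost eliminate that loss. Subtracting the plain rods would then deduct adhesion that your coated rods never had, shortchanging the dye.

Run both kinds of rod, lit and dark, at least in triplicate, matching roughness, packing, aeration, temperature and sampling times. For each vessel, take L = log10(initial count / final count). Your figure is:

[L(coated, lit) − L(coated, dark)] − [L(plain, lit) − L(plain, dark)]

The second bracket removes damage from light or heat, assuming that the losses act independently. If the plain runs agree and the coated dark loss is negligible, credit essentially the entire reduction to photosensitization, and list the plain-rod loss separately.

Evidence for reduced adhesion is limited to liquid counts with one strain and one coating, so your own dark run must decide. If it shows substantial loss, recover and plate the attached cells and compare total survivors.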